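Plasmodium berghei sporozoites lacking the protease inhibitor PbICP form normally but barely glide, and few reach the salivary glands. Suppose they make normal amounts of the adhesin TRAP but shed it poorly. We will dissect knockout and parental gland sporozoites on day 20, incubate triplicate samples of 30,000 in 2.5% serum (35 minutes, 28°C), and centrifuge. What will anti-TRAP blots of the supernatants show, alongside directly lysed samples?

Equal sporozoite counts will not make these preparations identical, because the knockout sample must come from many more mosquitoes. If gland yields are roughly ten- to a hundredfold lower, it will carry correspondingly more mosquito tissue, whose proteases could clip surface TRAP or degrade the shed form. That error would not cancel between lines. To erase the difference, however, it would have to release about as much TRAP as gliding parental parasites do, and to mimic poor shedding it would have to destroy most of the released protein. Neither seems likely with clean glands and 35 minutes in serum, which contains protease inhibitors. You can match the background by adding uninfected glands to the parental sample.

Barely motile sporozoites might also be dying, with breakdown producing misleading fragments. But these parasites form normally, and poor TRAP shedding is itself enough to explain poor gliding, so their immobility is little evidence of death. A substantial fraction would have to disintegrate during the incubation to fill the supernatant with TRAP. Intact dead cells would simply pellet, and leakage would tend to give full-length protein or a smear, unlike the discrete shed product. A dye-exclusion count on an aliquot would be a sufficient check.

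I expect the directly lysed samples to show full-length TRAP at similar intensity in both lines. Parental supernatants should contain a clear, somewhat smaller band, the ectodomain released by cleavage within the membrane, and this band should be much weaker or undetectable in knockout supernatants. Use an antibody against the ectodomain, such as the repeat region, because the cytoplasmic tail stays with the parasite. That pattern would support normal production with impaired shedding, although it would not show that PbICP acts directly on the shedding protease.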